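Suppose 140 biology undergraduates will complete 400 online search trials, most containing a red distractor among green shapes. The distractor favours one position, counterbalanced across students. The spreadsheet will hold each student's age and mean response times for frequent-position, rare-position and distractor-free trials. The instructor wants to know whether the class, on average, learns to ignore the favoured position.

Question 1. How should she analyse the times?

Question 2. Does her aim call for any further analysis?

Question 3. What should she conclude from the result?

Answer 1. Subtract each student's frequent-position mean from their rare-position mean, and test the average difference against zero. Use t = mean difference / (SD/√n), where SD is the standard deviation of the differences, with n − 1 degrees of freedom. Report the average in milliseconds with its 95% confidence interval.

Answer 2. It does not. Extra work is needed when these differences are treated as personal abilities, for instance by correlating them with exam marks. Individual scores are unreliable, particularly once outliers are removed, and they overlap with how strongly the distractor captures attention when both are scored from the same trials. That use would require reliability estimates with and without outliers and, if those were adequate, an additional correlation adjusted for separately measured capture. This instructor is asking about the class average, where the effect is robust and the noise in individual scores is already included in the standard error.

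Answer 3. If the interval includes zero, she should report that this session did not demonstrate learning. If it lies above zero, as expected, she should conclude that the class learned to suppress the favoured position.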